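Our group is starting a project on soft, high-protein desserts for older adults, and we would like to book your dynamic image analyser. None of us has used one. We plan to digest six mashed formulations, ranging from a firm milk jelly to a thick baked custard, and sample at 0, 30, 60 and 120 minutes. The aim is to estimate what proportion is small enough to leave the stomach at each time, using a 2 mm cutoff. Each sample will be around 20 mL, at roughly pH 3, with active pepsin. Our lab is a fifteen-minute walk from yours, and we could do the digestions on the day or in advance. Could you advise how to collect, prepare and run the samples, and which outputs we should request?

I'd digest on the day, ideally beside the analyser, and pair imaging with a 2 mm sieve. Imaging misses dissolved material, which understates the proportion able to leave the stomach, while dilution can separate sticky clumps and overstate it. Book a trial with your firmest, softest and stickiest desserts first.

- Digest a separate tube for each time point and method, ideally in triplicate, because lumps subsample poorly. Standardise the mashing and mixing.
- Stop pepsin with pepstatin A at about 10 µM and measure within an hour. Neutralising is cheaper but can dissolve or swell milk protein particles.
- Sieve immediately in your lab, rinse minimally and identically, and dry to constant weight. The proportion passing is one minus retained dry mass divided by starting dessert dry mass.
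- Your desserts may or may not clump, so gently pour each fresh imaging sample into a dish and photograph it undiluted. Tilt it to see which pieces move together. If clumps exceed 2 mm, rely on the sieve for passage.
- Carry imaging samples cool, unless they contain gelatin, which melts at 37 °C and resets on chilling. Measure those promptly and warm.
- For the analyser, dilute in pH 3 simulated gastric fluid until particles rarely overlap, using gentle flow and no ultrasound. Send us the largest lump size so we can check flow cell clearance.

Request volume-weighted distributions of particle width (minimum Feret diameter), the percentage below 2 mm, D10, D50, D90, aspect ratio, particle counts and saved images. Repeat one reading during the trial: if sizes fall, the pump is probably breaking pieces, and photographing them in a dish will work better.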